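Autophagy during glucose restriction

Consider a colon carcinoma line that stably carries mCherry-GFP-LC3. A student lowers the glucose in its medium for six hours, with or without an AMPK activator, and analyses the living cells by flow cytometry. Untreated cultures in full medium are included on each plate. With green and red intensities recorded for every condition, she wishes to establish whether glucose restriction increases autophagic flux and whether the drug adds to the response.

Most analyses divide GFP by mCherry, which assumes, sometimes wrongly, that red is a fixed reference. GFP is quenched on reaching an acidic lysosome, but mCherry is subsequently broken down. By six hours the two losses can be similar. If each signal loses about a fifth, the quotient barely moves. Division can likewise hide an inhibitor that raises both signals.

The remedy is to measure two corrected losses. First, prepare a line expressing mCherry-GFP without LC3 and expose it to every condition, because treatments can shift fluorescence by several percent for unrelated reasons. Next, use a starvation time course to select an early time at which both reporter signals have fallen beyond replicate noise.

For each line and colour, using medians throughout, calculate:

F = treated intensity / same-plate vehicle intensity

R = F(LC3 line) / F(control line)

Autolysosome formation = 1 − R(GFP)

Degradation = 1 − R(mCherry)

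Scores above zero indicate activation, and those below indicate inhibition. Assess glucose restriction against full medium, but assess the drug against vehicle in the matching medium, since its effect may reverse with nutrition.

Plot degradation against formation, with thresholds drawn from vehicle variation in three or more independent experiments. Green loss identifies a candidate inducer. Red loss alongside it supports complete flux, while unchanged red suggests that breakdown is delayed or limiting. Examine a dose series, as maximal formation need not bring extra degradation.

Both losses should be largely prevented by bafilomycin A1 and should persist during brief proteasome inhibition. In separate cells, use GFP-Rab7 turnover and LysoTracker to identify doses that leave general endolysosomal activity intact. Finish with LC3 immunoblots with and without bafilomycin.

The procedure requires unfixed cells, and evidence across laboratories is mixed, so check the red signal in your own system. Where it is stable under the treatments, per-cell ratios remain useful, and separate scoring has no proven advantage.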